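An immune receptor blocker barely outperforms its control DNA strand at high dose. A poor blocker, you might say. But at that dose the supposedly inactive strand can suppress the response too, so the gap between them undersells the blocker.

Now take yeast. D-serine can't replace the nutrient L-serine, which makes it an appealing control in survival experiments. Yet high doses extend lifespan as well, and nobody knows why. In each case the yardstick has moved toward the thing being measured.

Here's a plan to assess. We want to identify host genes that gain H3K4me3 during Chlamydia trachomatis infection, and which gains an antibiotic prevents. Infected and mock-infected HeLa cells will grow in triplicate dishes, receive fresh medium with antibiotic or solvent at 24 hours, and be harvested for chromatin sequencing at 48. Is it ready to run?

Ask yourselves which dish shows the infection left alone. None does. When even the reference is treated, any signal that treatment erases is invisible. Our refed solvent dish occupies the place of the control strand and the D-serine, though no common chemistry is implied. Genes with modest gains could drop off our list, and we'd never learn whether the antibiotic protects them.

We know that changing medium at 24 hours partly suppresses this hypermethylation at 48, possibly by restoring what demethylases need. Refeeding everything keeps the comparison fair while shrinking the phenotype. So amend the plan. Mix antibiotic or solvent into a little of each dish's own medium and return it. Add untouched infected and mock-infected dishes. Then, before paying for sequencing, stain parallel samples to check that the solvent group retains the untouched group's hypermethylation.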